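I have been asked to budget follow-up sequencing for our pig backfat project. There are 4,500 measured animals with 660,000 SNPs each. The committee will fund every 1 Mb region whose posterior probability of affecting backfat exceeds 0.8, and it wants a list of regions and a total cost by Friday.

Each region's probability depends on P, the overall proportion of windows with effects, so the budget does too. With this many SNPs per pig, a common-variance window mixture can push P towards one, and we could pay to sequence empty regions. Window-specific variances would hold P near my initial guess, making the bill arbitrary.

I will therefore learn P from roughly 50,000 evenly spaced SNPs, using a common variance, a uniform prior and about ten SNPs expected per included window. Chains will start at 0.04 and 0.4. Their agreement cannot exclude inflation, and recovery is untested for real traits, so I also need to recover known values simulated on these genotypes. If I cannot, I will thin further or budget across several assumed values.

Then I will hold P at the pilot's posterior mean and fit all SNPs in the same windows, expecting two SNPs per included window and recalculating the variance prior. That run supplies the list. Reruns at the pilot's credible limits will show the committee how much the cost could move.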